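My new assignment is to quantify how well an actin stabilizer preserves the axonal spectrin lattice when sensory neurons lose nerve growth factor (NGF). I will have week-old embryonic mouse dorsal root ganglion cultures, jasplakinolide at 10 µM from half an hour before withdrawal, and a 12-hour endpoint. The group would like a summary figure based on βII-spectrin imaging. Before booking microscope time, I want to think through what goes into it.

The usual approach is to find good spectrin staining and score its periodicity, but that discards any place where the staining has gone. Here such places matter. The drug maintains the roughly 190 nm pattern in these neurons while leaving occasional lengths of axon with tubulin and no detectable spectrin. Deprivation alone lowers periodicity over this interval without lowering coverage. Feeding blank segments into the average won't help, because I couldn't then distinguish absence from disorder.

So I need four matched groups, covering drug and vehicle with and without NGF, all co-stained for βII-spectrin and βIII-tubulin.

Selection comes next, and no later analysis can recover axons that I skip. I'll keep only the tubulin channel on screen. I'll take unbundled distal axons thinner than 700 nm, between about 3 mm from the clustered cell bodies and 40 µm from the tip.

For coverage, I'll binarize the two widefield channels, thin the tubulin mask to centerlines, and register it to the spectrin image. The value is spectrin-positive centerline length divided by all centerline length. At every gap I'll make sure that the tubulin continues and is in focus, so that I don't count a break or a blur.

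For order, I'll bin STORM localizations at 10 nm, autocorrelate 1,900 nm segments, and average the curves within each axon. My score will be the peak near 190 nm minus the trough near 95 nm. I'll leave empty segments out and say so in the legend.

If periodicity looks normal and coverage falls, I can claim preserved order only where spectrin is still detectable. It is tempting to dodge the issue with less drug, but no gap-free dose is established, and a new dose would need its own drug-versus-vehicle coverage check in healthy sister cultures. I'll stay at 10 µM and give the figure two panels.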